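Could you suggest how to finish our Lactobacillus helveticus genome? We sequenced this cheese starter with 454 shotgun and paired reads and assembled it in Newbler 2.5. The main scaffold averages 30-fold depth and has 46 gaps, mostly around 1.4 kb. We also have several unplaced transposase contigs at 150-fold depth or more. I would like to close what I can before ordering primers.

The usual approach is to concatenate contigs or require end-to-end overlaps, but the first duplicates shared bases and the second rejects true bridges. Newbler contigs can overlap, and each transposase contig pools several loci, often ending in sequence from just one.

Search each flank's gap-facing 1,000 bases against all contigs with BLASTN. Accept correctly oriented hits extending into the gap, with aligned-segment identity above 95% and E below 1e-10, even where the transposase contig's tip disagrees. Inspect and trim that tip, keep the unique flank's sequence, and merge, counting each overlap once.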